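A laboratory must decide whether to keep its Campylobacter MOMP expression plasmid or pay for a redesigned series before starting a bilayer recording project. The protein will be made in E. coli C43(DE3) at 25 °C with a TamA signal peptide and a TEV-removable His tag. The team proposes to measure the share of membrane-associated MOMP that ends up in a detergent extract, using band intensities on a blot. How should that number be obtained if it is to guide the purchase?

Most people would wash with sarkosyl, extract the pellet and read the soluble share as the folded share. Consider how that number arises.

Let f be the fraction initially extractable in the chosen detergent, and r the proportion of that fraction still present and extractable after washing. Relative to the starting membranes, the measured share is

S = f × r.

A tiny S can mean poor starting material or a tiny r. Protein washed away and protein made insoluble would both lower r, so the argument holds whichever occurs.

The two-step route works in native C. jejuni. With E. coli membranes, however, it leaves MOMP insoluble in SB3-14, LDAO and octyl-POE, while direct extraction with 1% SB3-14 or 5% Elugent does much better. Omitting the wash sets r to 1, giving S = f.

Accordingly, rotate untreated total membranes overnight at 4 °C in buffered 5% Elugent, which yields folded trimers and permits TEV cleavage. Spin for one hour at 100,000 × g, blot equal shares and calculate S = supernatant/(supernatant + pellet). Keep the plasmid unless this direct extract supplies too little for the recordings.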